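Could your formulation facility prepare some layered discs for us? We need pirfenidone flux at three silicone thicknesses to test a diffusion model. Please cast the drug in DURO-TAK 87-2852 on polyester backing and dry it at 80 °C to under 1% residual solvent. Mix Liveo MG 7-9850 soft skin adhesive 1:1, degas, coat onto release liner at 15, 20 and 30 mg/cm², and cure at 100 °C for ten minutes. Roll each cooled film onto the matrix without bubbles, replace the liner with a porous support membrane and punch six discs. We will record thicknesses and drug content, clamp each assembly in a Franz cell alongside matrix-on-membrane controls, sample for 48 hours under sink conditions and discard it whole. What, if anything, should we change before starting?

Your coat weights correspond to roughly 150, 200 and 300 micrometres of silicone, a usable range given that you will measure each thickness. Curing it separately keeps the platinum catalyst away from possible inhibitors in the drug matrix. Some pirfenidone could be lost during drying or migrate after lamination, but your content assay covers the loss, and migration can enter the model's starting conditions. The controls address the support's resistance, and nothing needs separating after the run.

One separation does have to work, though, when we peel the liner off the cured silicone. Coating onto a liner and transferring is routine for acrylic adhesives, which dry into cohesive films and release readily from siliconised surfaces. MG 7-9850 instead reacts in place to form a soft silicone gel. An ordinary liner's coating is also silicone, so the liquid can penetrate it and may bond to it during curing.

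Does anything in your request commit us to such a liner, though? You have left the stock open, and we would use one suited to silicone adhesives and the cure temperature as a matter of course. That needs no change to your method.

The remaining question is how much the bond between cured silicone and acrylic has to withstand once the discs are made. A gel designed to lift gently from skin may also grip the matrix only lightly. That could matter in a worn patch, where removal pulls the layers apart. Your discs will be clamped for 48 hours and then discarded whole, so nothing pulls on that interface during the measurement. Diffusion needs continuous contact, which a soft, tacky film rolled on without bubbles should provide.

Separate curing also suits your model, since each film has a defined thickness and the matrix receives the same heating as in your controls.

I would change nothing, and we can prepare the discs as you describe, curing the three films separately and rolling them onto the dried matrix. With the thickness records, drug assays and controls you already plan, I am confident they will give you usable flux measurements.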